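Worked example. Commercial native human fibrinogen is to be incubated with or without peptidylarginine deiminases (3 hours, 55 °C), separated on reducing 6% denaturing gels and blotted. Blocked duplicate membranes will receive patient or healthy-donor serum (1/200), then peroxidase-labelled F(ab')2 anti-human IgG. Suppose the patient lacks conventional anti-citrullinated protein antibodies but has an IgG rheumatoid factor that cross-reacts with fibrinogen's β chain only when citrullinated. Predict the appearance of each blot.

Reduction separates fibrinogen into Aα, Bβ and γ chains of roughly 66, 56 and 48 kDa. All run low on a 6% gel, so the run must stop before they are lost. Citrullination may shift their mobility slightly. Both samples experience the same heating and are then denatured, so incubation at 55 °C should not itself create a difference.

The main concern is residual IgG in plasma-derived fibrinogen. Its heavy chain runs at about 50 kDa, close to β, and could bind either rheumatoid factor or the secondary antibody. Rheumatoid factor generally recognises folded Fc, which reduction and SDS largely disrupt. Direct secondary binding is more plausible, but would appear with and without enzyme, on both membranes. That background is therefore controlled by the comparison. It would fail to cancel if citrullination created a patient-specific epitope on the contaminant, but a trace protein would then have to rival the abundant β chain, which this antibody is stipulated to bind.

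The treated lane also contains the deiminases themselves, so antibodies against them would not cancel either. However, these enzymes run at roughly 75 kDa, above β, and nothing given suggests that the patient recognises them.

The patient blot should show a distinct band at the β-chain position, roughly 55–60 kDa, in the enzyme-treated lane only, with no specific Aα or γ bands. The healthy-donor blot should show no specific band in either lane. Any residual IgG would add a background band near 50 kDa common to all lanes, identifiable with a secondary-only strip. The F(ab')2 reagent detects the bound IgG rheumatoid factor without offering it an Fc to capture. The patient's blot will thus look positive for anti-citrullinated fibrinogen despite the absence of conventional antibodies of that class.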